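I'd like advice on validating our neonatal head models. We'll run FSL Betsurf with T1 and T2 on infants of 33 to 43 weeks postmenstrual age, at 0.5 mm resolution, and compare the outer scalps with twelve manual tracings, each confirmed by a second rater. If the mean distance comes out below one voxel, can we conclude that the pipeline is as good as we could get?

Unreliable tracing would be the usual objection, but your second rater addresses it. However, you would be judging a combination without trying its stronger ingredient alone. A weak ingredient can spoil an estimate in places, while the many unaffected places keep the average respectable.

Here T2 shows the scalp less clearly, and probably draws parts of the surface off the T1 edge. You could pass your test and still adopt an inferior pipeline.

Adding T2 can more than double Betsurf's 95th-percentile error in newborns while leaving the mean below a voxel. Use your tracings to score T1-only Betsurf and automatic T1 thresholding too. Measure nearest-boundary distances in both directions, and list the mean, 95th percentile and maximum for every infant. I expect those two methods to have similar means, with thresholding giving much lower maxima. If so, adopt thresholding.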